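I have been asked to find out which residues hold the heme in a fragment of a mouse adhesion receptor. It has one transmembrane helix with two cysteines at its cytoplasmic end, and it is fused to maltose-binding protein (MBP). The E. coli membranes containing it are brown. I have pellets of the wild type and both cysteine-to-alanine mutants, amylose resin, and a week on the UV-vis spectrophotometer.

My first decision is the detergent. C12E8 is tempting because it is transparent at 280 nm, but a detergent can displace a ligand while leaving heme bound. My wild type could then resemble its mutants, and I would undercount cysteines.

I will start with fresh Triton X-100, using 1% to solubilize and 0.1% thereafter. Half the wild-type membranes will go into dodecyl maltoside instead, at 2% and then 0.2%, once I have checked that our MBP is the tighter-binding variant that tolerates it. Each eluate gets its own buffer blank, and I will assay protein separately because Triton absorbs at 280 nm.

Bands near 370 and 450 nm would suggest two thiolates. A lone band at 370–385 nm would suggest one thiolate or free hemin. If the preparations disagree, I will purify all three proteins in whichever detergent keeps the six-coordinate spectrum, compare band shapes, and report both conditions.

Evidence for this effect is thin, so Triton must earn its place too. Before naming ligands, I want coelution on gel filtration and confirmation by electron paramagnetic resonance.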